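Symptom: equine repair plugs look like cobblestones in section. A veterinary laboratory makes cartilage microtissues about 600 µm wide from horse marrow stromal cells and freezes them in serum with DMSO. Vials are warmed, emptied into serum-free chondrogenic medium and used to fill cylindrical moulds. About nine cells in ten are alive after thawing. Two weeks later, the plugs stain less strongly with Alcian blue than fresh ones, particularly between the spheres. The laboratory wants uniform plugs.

Suspect the first dilution. It withdraws protein and DMSO together, which can kill the outermost cells, presumably through a sudden drop in oncotic pressure, the osmotic pressure of proteins. Those cells apparently remain trapped where the spheres meet, leaving seams poor in glycosaminoglycan. Do not count on longer culture to repair them.

The viability figure cannot exclude this. At uniform cell density, a shell of thickness t on radius R contains 1 − (1 − t/R)³ of the cells. These spheres could lose their whole outer 10 µm and remain 90% viable.

Start again with another vial where possible, and warm every solution.

1. Thaw at 37 °C, choosing five-day microtissues over ten-day ones because younger ones fuse better.
2. Wash each 1 mL vial's contents in 10 mL of DMSO-free medium containing 90% serum. This is the key change, as protein stays high while DMSO leaves.
3. Soak for five minutes in 50% serum.
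4. Soak for five minutes in 10% serum.
5. Wash and resuspend in serum-free chondrogenic medium.
6. Fuse at 2% oxygen, because 20% can produce pale joints by itself.

To verify the fix, run stepwise-washed, directly diluted and never-frozen microtissues from one horse, at the same culture age and oxygen level. Locate dead cells by confocal live/dead imaging, including an ethanol-killed control. After fourteen days, examine the joints and measure the Alcian blue-positive fraction of the section area. Resazurin alone can mislead, since its signal may fall after thawing even when cells are alive.

Marrow stromal plugs may stay slightly paler than fresh ones despite careful washing. The supporting evidence is limited and in vitro, and the extra washes also alter DMSO removal, so the mechanism is uncertain. Let your pilot establish how much horse tissue benefits.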